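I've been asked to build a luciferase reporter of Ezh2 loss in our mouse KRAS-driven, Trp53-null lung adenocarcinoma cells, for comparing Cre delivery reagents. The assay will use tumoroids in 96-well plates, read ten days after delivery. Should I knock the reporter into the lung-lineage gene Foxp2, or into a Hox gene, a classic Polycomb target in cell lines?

The case for Hox comes from cells grown one way, and I'd be using it in cells grown another. Removing a repressor frees only those genes that nothing else holds down, and that set can shift with growth conditions.

Here the shift is from plastic to tumoroids. In this model, Ezh2 deletion raises Hox expression in monolayers, but the genes stay off in tumoroids and tumors, probably because their promoters keep residual H3K27me3. A Hox reporter would stay dark, and I'd reject delivery reagents that work.

So I'll choose Foxp2, which loses the mark and rises in null tumoroids. Before cloning, I'll measure its transcript in control and deleted tumoroids at day ten, in the assay medium, to see whether the difference is large enough for a plate reader. I'll confirm the knockout in those samples by blotting for EZH2 and global H3K27me3.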